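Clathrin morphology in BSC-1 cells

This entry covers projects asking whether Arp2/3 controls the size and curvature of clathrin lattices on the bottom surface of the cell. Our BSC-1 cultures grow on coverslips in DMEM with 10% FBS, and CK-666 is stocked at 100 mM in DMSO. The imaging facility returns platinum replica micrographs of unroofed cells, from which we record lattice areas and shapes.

1. Change attached cells to DMEM with 0.1% FBS about 18 hours ahead. Lowering serum matters most, because dosing in 2–10% leaves abundant branched actin and understates the effect.
2. Add 4 µL of stock per 2 mL of L-15 with 0.1% FBS, giving 200 µM. Incubate for 4 hours at 37°C without added CO₂. These times work but are not proven minimums.
3. Run identical dishes with 0.2% DMSO, plus a group in 10% FBS. Starvation modestly increases flat lattices, so the starved vehicle dishes are the reference.
4. Move coverslips promptly into ice-cold unroofing buffer with 2 µM phalloidin, sonicate for one second, and fix at once in 2% glutaraldehyde. Warm, drug-free medium with serum restores branches within 30 seconds.
5. Record each group's fraction of lattices contacting branched actin before comparing shapes. Cell edge changes cannot establish local inhibition. Unbranched filaments are expected, but frequent branches after treatment make a negative result uninterpretable.
6. If cells detach, skip overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If serum is indispensable, keep it and report partial inhibition.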